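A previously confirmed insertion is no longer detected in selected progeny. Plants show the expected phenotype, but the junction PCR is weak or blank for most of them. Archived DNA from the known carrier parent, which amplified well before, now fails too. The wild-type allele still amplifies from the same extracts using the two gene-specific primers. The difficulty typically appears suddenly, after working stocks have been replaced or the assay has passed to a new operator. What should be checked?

Check the insertion-specific primer first. Failure of the known carrier points to the assay, and the wild-type product shows that the DNA, polymerase and gene-specific primers work. That primer may have been misdiluted, degraded, misordered or replaced with one for a different border or element. Compare the tube and order sheet with the original record, including any degenerate bases, and make a fresh 10 µM dilution from the master stock.

Next, check the pairing and program, especially if the operator has changed. The insertion primer must face the gene-specific primer across the junction, so the wrong partner gives nothing. Junction reactions can also be less tolerant of a changed annealing temperature, extension time or master mix, or of an omitted additive such as DMSO. Restore the original conditions, and run the two alleles in separate tubes, because the wild-type product can outcompete the junction in a three-primer reaction.

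The quickest test is one run using carrier DNA, wild-type DNA and water. Compare the current insertion primer with a fresh dilution and an old or borrowed aliquot known to work, pairing each with both gene-specific primers separately. Rescue by another aliquot identifies the stock, while a band with the other partner identifies the pairing. If possible, have the previous operator run a set alongside, and include an unrelated insertion that uses the same primer.

If everything fails, reorder the primer and try a 55 to 65 °C annealing gradient with the original enzyme, adding 3 to 5% DMSO for a GC-rich junction. Include freshly extracted carrier DNA and a tenfold dilution to cover degradation and inhibitors. The fallback is to amplify the opposite junction or design a new primer from the confirmed junction, then sequence the product.

Keep the plants, and treat the blanks as unscored until the carrier amplifies again. Once it does, freeze small aliquots of primer and control DNA, and test each replacement stock before the old one runs out.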